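To change shape, a ring-shaped peptide may need two neighbouring backbone angles to flip at once. If a simulation protocol cannot cross that barrier, run after run can settle on the same wrong shape. Hotter sampling or another protocol can expose the error. In general, agreement among repeats cannot test anything built into all of them.

Exercise.

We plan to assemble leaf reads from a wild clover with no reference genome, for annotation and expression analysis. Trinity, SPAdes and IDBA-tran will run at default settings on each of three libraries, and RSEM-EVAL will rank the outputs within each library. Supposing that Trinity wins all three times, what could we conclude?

Solution. All three verdicts rest on one definition of quality, so any preference in that definition will recur. The libraries correspond to the simulation runs, and the score to their common protocol. We could conclude that RSEM-EVAL reliably prefers Trinity, but calling that assembly the most accurate could mean accepting redundant contigs as extra genes.

The direction of the bias has to be learned separately. RSEM-EVAL follows completeness, and its size penalty can let extensive duplication and misassembly through. TransRate rewards correctness and low duplication, tolerates fragments, and may nearly invert the order. Findings vary among laboratories, so test this on the clover.

Run both scores with identical reads and a 200-base contig minimum. If they disagree, discard clearly fragmented or incomplete candidates, judging by complete BUSCOs (conserved single-copy genes) and proteins spanned by one contig. Among those of similar completeness, keep the one with the fewest duplicated BUSCOs and uncovered bases, and report both scores.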